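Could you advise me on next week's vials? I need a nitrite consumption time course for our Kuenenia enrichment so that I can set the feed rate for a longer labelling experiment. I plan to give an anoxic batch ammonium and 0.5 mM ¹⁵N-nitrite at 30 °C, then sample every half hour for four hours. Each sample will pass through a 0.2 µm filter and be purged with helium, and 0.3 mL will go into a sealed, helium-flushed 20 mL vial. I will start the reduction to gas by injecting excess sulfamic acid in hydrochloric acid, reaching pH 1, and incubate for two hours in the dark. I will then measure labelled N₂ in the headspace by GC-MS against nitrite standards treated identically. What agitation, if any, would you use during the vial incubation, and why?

Shaking is usual in headspace work because gas has to escape from several millilitres of liquid, so let's see whether our 0.3 mL needs that help.

Solubility won't hold the N₂ back. At equilibrium its concentration in water is about 0.015 times that in the gas, so the dissolved amount relative to the headspace is 0.015 × 0.3/19.7, or about 0.02%. A similar volume of added acid leaves that negligible.

Could diffusion be too slow? On a vial floor of roughly 3 cm², our sample is 0.3/3 = 0.1 cm deep. Depth squared over diffusivity gives 0.01 cm²/(2 × 10⁻⁵ cm²/s) = 500 seconds. Even if the reagent doubles the depth, we get 4 × 500 = 2,000 seconds, comfortably inside two hours.

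The chemistry shouldn't need continued mixing either. Excess sulfamic acid at pH 1 consumes nitrous acid rapidly, making mass 29 N₂ with one nitrogen from each reactant. Filtration has removed the cells, so we have nothing to keep suspended, and the helium purge has stripped the labelled N₂ they made.

Could shaking actually hurt? At pH 1 nearly all the nitrite is nitrous acid, which is somewhat volatile and can decompose to nitrogen oxides. Spreading it over the walls beneath a large headspace might favour those losses, although fast trapping by sulfamic acid should keep them small. Vigorous shaking might also strand droplets on the septum before they meet the reagent, which matters with so little sample. These are only risks, but we would gain essentially nothing by taking them.

The one thing we do need is for the two small volumes to meet, since separate drops won't react however long we wait.

I would therefore use no agitation during the incubation. We should give each vial, standards included, one gentle swirl straight after injection to join the liquids, then leave it upright and still for the two hours. I am quite confident we will get essentially complete conversion and release into the headspace.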